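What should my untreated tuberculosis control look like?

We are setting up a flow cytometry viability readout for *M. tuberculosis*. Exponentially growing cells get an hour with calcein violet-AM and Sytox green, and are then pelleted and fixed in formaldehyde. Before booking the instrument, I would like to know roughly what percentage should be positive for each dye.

Calcein loads well through the mycobacterial envelope, and both stains survive formaldehyde, so expect about 90–95% calcein-only and 0–5% Sytox-only. Discounting to 60–70% for loading and fixation losses would have you accept what an ageing culture looks like.

Take the calcein threshold from unstained cells, but draw the Sytox boundary around the whole live cluster in your dual-stained, untreated sample. Live cells carry background Sytox signal, so unstained quadrants can miscall them double-positive. These figures rest on one laboratory's H37Rv cultures, so confirm them with fresh and heat-killed cells of your strain.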